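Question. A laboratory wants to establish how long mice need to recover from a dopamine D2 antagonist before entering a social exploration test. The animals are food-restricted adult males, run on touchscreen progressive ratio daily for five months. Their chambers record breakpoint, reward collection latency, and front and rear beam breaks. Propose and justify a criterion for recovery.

Model answer. Recovery involves a period of weak residual exposure, and here it must be detected in expert performers. Slight dopamine blockade can depress spontaneous behaviour while sparing cued skills, probably because prolonged training makes these robust.

Breakpoint and collection latency both reflect such skills, so they might normalise first. A washout based on them would be too short, and lingering inactivity could be mistaken for low sociability. This order of recovery is a suspicion, which a time course would test.

The criterion must include spontaneous activity, because normal task performance does not show that an antagonist has stopped acting. Test several post-injection delays on separate, well-spaced days, each with a matched vehicle session. Convert front and rear counts to separate rates per minute, as session lengths vary. Choose the earliest delay from which both rates, as well as breakpoint and latency, stay within a preset margin of vehicle.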